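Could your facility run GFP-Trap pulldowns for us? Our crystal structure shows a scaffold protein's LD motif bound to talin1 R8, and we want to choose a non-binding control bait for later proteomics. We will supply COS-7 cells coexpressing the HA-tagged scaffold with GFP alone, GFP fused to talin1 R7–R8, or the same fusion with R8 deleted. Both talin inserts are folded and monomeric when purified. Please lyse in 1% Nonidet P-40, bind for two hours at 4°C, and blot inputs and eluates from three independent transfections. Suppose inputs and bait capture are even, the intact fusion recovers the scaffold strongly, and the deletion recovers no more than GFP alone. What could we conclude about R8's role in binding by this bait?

With even inputs and bait capture, the missing scaffold cannot readily be blamed on poor expression or on less deletion protein reaching the beads. GFP alone sets the background, and strong recovery by the intact fusion shows that the interaction survives the detergent and the two-hour incubation. Agreement across three transfections would make a handling accident unlikely.

The main worry with a deletion is damage to what remains. R8 is inserted into a loop of R7, so removing it could in principle disturb that bundle. But the arrangement also allows R8 to be excised with R7 left whole, and your purified deletion is folded and monomeric. Together with normal capture from cells, that gives little reason to suspect collapse or aggregation.

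Could endogenous talin obscure the result? These fragments lack the talin dimerisation helix, so they should not recruit it that way, and the deletion shows no residual recovery needing explanation. A bridging protein cannot be excluded by a lysate pulldown alone, but your crystal structure already shows a direct contact with R8, making that the simplest reading. Binding that forms after lysis would limit claims about location in cells, without affecting your choice of bait.

The scope is this fragment under these conditions. The result would not exclude weak contacts lost during washing or additional sites in full-length talin, and it would not by itself show that R8 is sufficient.

I would conclude, with high confidence, that R8 is required for detectable scaffold binding by the R7–R8 bait, consistent with your structure. The pulldowns can go ahead as designed, and that outcome would justify using the deletion as your non-binding control. The one precaution for the proteomics is to describe proteins lost with the deletion as R8-dependent, since removing the domain also removes its other binding partners, and their loss would not mean that they associate through your scaffold.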